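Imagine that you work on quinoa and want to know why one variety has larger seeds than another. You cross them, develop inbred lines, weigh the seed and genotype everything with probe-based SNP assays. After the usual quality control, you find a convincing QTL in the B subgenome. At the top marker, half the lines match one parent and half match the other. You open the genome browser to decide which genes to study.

Before you choose, ask what that marker has actually shown. It has shown that two signals are inherited. Quinoa has two related subgenomes, and if one parent has A sequence where B used to be, your probe may bind A and report a different allele. You get the right map position for a segment that one parent lacks.

So your main task is to find out which copies exist. Bring back the markers that quality control rejected and lay them along the chromosome. You are looking for neighbours that drop out together in one parent and the same half of its descendants. A few successes within that run do not cancel it. Group the lines by presence of the block and compare their seed weights.

Now make primers that fit both subgenomes and enclose bases that tell them apart. Why both? Because failure of a B-specific reaction could mean almost anything. Shared primers should give you a band from each parent, and the Sanger trace shows what it contains. Overlapping peaks indicate A and B, while pure A suggests B has gone.

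Follow that with long reads at around tenfold coverage. Use a contiguous reference, ideally the other parent, and leave out secondary alignments. Divide local depth by the chromosome average. Zero for B and two for A means replacement, and zero and one means deletion. With one and one, and well-behaved neighbours, you compare alleles as usual.

To find the ends of a replacement, take reads crossing between subgenomes, split them into 15-mers and keep only the subgenome-specific ones. Their order reveals the switch. Amplify and sequence both junctions, then build a genotyping assay on one and test it on known heterozygotes.

Finally, list the missing, duplicated and broken genes, searching the DNA itself for homoeologues the annotation overlooked. Examine each copy's sequence and expression, because overall expression can climb despite the loss. Only functional tests will identify the cause.

The evidence for this probe behaviour is narrow and indirect, so trust your own traces and depths.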